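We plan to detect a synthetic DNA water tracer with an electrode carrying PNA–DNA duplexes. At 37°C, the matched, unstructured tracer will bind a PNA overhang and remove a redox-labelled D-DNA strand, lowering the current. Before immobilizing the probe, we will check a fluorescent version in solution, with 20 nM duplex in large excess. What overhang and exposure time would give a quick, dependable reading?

Each tracer molecule releases one label. With excess dissolved duplex at concentration C and rate constant k, the reacted fraction is 1 − exp(−kCt), reaching 90% at t = 2.3/(kC).

Room-temperature all-DNA rules would maximize k near six bases. For PNA–DNA at 37°C, one unstructured sequence family shows k rising through ten, towards only 10⁵ M⁻¹s⁻¹. At 20 nM, that suggests 19 minutes or longer.

An electrode need not follow solution kinetics, so record six-, eight- and ten-base responses there until steady, alongside tracer-free water. Choose ten unless shorter is equally quick, and expose for the measured 90% time.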